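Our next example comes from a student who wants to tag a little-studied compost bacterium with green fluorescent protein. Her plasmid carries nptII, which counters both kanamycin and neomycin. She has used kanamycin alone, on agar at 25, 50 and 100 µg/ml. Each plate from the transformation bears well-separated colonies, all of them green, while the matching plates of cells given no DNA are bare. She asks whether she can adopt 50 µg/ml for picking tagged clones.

Plates like these arise when the drug stops ordinary cells at a dose well below what the gene lets transformants survive. Had both groups grown or died together, we would try neomycin, finer dilutions and broth before dismissing nptII, since a negative result covers only the drug and medium tested. Her first antibiotic already distinguishes them at three doses, though, and the fluorescence shows that the colonies received the construct. Further screening is unnecessary. She should use kanamycin at 50 µg/ml and start picking her clones.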